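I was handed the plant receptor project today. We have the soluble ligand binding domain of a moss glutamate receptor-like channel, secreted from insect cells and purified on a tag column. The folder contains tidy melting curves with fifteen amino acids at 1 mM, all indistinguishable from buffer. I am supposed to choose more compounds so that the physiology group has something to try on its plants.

Before ordering anything, I need those fifteen retested on stripped protein. The culture medium contains amino acids, and one could still occupy the cleft. I am tempted to reason that 1 mM would stabilise it regardless, but that equilibrium argument can mislead: exhaustive dialysis can turn no response into roughly 10 °C. Since released ligand rebinds, I will use four buffer changes with vigorous stirring, then rerun the identical plate. Precedents are few, so I will also look for a lower baseline melting point as a sign that something left.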